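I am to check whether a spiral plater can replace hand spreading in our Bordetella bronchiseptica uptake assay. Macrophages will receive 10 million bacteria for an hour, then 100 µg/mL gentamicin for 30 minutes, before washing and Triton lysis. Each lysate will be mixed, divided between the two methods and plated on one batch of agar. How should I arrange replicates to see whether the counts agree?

The protocol treats everything that survives a clearing step as enclosed, which can credit a compartment with its surroundings. Host RNA that resists nuclease alongside virus shells gets mistaken for cargo like that. And I may well have external survivors, since this species can need 1 mg/mL for a half-hour kill. Against an intracellular recovery near 0.01%, they could badly inflate an uptake estimate.

To mislead me, though, they would have to bear on a claim about location. I am asking whether two methods find the same number of bacteria in one suspension. Wherever those bacteria were before lysis, both methods sample the same mixture.

I'll keep the protocol for this comparison. I'll split several lysates on each of three days, cover the working range of dilutions, alternate which method goes first, and examine the paired differences in log counts.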